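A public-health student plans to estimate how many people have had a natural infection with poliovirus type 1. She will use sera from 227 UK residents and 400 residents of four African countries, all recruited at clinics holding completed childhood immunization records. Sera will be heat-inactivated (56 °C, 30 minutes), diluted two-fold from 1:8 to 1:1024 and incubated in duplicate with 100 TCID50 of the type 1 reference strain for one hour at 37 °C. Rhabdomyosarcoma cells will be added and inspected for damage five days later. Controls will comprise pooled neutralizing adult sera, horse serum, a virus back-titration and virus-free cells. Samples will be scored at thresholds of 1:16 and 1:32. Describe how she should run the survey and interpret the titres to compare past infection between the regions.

The readout is survival of rhabdomyosarcoma cells, which occurs when serum contains enough antibody to neutralize type 1 poliovirus. It carries no information about what induced that antibody. The controls establish that the virus, cells and neutralization step work, but cannot establish its origin either.

Antibodies against other enteroviruses are one possible source of false signal. Neutralization is largely serotype-specific, however, and occasional weak cross-reactions are unlikely to shift prevalence much at 1:16 or 1:32.

Vaccination is a far larger source. Every participant has completed childhood immunization, and both oral and inactivated polio vaccines are designed to induce exactly the antibody being measured. If nobody in either region had ever been naturally infected, most would still be positive at both thresholds, probably roughly 80 to 100% depending on age and vaccine history. Raising the cutoff would not help, because vaccine and infection titres overlap widely. Regional differences could reflect vaccine type, campaign doses, time since vaccination or poorer oral vaccine take. The region with more natural infection could even have lower titres.

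This survey therefore cannot estimate or compare past natural infection, and the student should recast it as a survey of type 1 immunity. She can keep the assay, using a Sabin strain in a laboratory meeting poliovirus containment requirements, and calibrate it against a reference serum. She should report the proportion at or above 1:8, the conventional protective threshold, alongside her two higher thresholds and the titre distributions. Comparisons should account for age, vaccine type, dose number and time since the last dose, and apply only to vaccinated clinic attenders. Negative results indicate possible immunity gaps rather than absence of past exposure. Evidence about wild or vaccine-derived virus circulation must come from paralysis surveillance and stool or wastewater testing with sequencing, although these will not give individual lifetime infection histories.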